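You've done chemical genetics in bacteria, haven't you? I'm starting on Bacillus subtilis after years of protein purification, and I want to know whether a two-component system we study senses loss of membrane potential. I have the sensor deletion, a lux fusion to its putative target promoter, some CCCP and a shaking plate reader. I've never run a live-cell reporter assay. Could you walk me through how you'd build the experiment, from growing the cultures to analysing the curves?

I have no bench experience myself, but here is how I'd build it. CCCP itself dims lux, so include a constitutive reporter such as Pveg-lux.

1. Put both reporters into wild type and the deletion.
2. Grow fresh colonies in LB at 37°C to mid-log, then dilute to OD600 0.02.
3. Shake 150 µl per well in a white, clear-bottomed plate, including medium blanks. Read OD and luminescence every five minutes.
4. At OD 0.1–0.2, add DMSO or 0.25–16 µM CCCP and follow for two hours.
5. Subtract blanks, divide luminescence by OD, and compare with DMSO and Pveg across three independent days.

Look for rapid, sensor-dependent induction at doses permitting growth. CCCP also collapses the pH gradient, so follow up with valinomycin in high-potassium medium, confirming depolarisation with DiSC3(5), and complement the deletion. Test valinomycin in both strains even if the deletion still responds to CCCP, which is chemically reactive and might induce the promoter by another route, hiding your sensor's role.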